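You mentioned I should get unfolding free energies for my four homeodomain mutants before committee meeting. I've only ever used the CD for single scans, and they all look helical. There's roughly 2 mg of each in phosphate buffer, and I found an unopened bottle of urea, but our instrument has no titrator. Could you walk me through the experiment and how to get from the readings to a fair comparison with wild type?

Make a separate tube for each urea concentration, and run wild type alongside. Prepare fresh 10 M urea in your buffer, recheck the pH and confirm the concentration by refractive index. Avoid heating it, which produces cyanate.

For each protein, mix twenty 250 µL samples from 0 to 9 M, each containing 25 µL of 1.5 mg/mL protein. That uses 0.75 mg, leaving enough for a repeat. Practice on wild type first. Equilibrate for an hour at 20 °C, then average the 222 nm signal for 60 seconds in a 1 mm cell and subtract blanks. Dilute one unfolded sample to check that it refolds, and include 0.5 mM TCEP if there are cysteines.

Fit signal against urea to a two-state model with sloping baselines, giving the midpoint and m-value, whose product is the unfolding free energy. If the m-values agree within error, report ΔΔG as their mean times the midpoint shift from wild type, which is more precise than subtracting extrapolated energies. Otherwise, report the individual fits.

Homeodomains often have broad transitions, so check both baselines before using your second half. If the folded one is missing, run the whole set at 10 °C. If the unfolded one is missing, switch them all to guanidine.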